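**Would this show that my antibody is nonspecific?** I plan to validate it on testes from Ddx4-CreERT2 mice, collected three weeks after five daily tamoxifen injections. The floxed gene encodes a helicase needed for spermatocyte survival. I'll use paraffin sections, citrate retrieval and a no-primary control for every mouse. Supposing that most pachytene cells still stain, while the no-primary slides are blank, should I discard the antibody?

**Best answer**

Most people would suspect background from the secondary antibody, but blank no-primary slides would dispose of that.

My concern is the long stretch between intervention and observation. An effect can be strong at first and then be erased by turnover or compensation, leaving a sample that looks untouched. Something similar happens when protein synthesis is blocked during gene induction: some transcripts are held back initially but catch up, probably through stress signalling and lost feedback, so a late reading misses the inhibition.

Your effect is the appearance of unstained cells, and their death could erase it. If deficient precursors also arrest, the pachytene cells left at three weeks will mostly have escaped deletion. They contain the helicase, so a perfect antibody would stain them. You could be discarding a good reagent.

Spermatocytes can lose a protein within days without dividing, and the negative fraction can peak just before they die. Collect on days 0, 2, 4, 6 and 8 after the final injection, and count pachytene cells per tubule against tamoxifen-treated controls. A specific antibody should reveal a wave of negative cells that recedes as counts fall. Validate it on the earliest day when most are negative and numbers are still near normal.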